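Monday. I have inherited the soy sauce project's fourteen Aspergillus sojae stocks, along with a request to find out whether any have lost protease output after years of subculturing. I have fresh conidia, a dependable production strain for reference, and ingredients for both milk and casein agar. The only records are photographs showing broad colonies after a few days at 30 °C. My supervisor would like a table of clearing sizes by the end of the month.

My first thought was to measure straight from the incubator, but those broad colonies bother me. If hyphae advance as fast as the clearing, a healthy stock could appear to have lost its protease. Reading on day one probably won't rescue that, since little enzyme will have accumulated. I need the colony to stand still while its enzyme keeps working, and refrigeration should do that.

Here is my plan:

1. I'll pour replicate plates to equal depth with the same nitrogen source. I'll leave out nitrate, which can suppress a weak producer's halo.
2. I'll spot about 1,000 conidia per plate and grow them for three days at 30 °C.
3. I'll trace each colony edge and take photographs.
4. I'll bag the plates against drying and leave them at 4 °C for seven days. This step matters most, as it lets digestion move out past the stalled mycelium.
5. On day ten, I'll flood the casein plates with 0.4 M trichloroacetic acid, wearing gloves and goggles. That precipitates intact protein and ends the assay. I can read the milk plates directly.
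6. I'll tabulate colony diameter C, outer clearing diameter H, and (H − C)/2.

These timings are borrowed from A. oryzae and aren't known to be optimal, so I need a pilot first. Photographs during the cold week should show colonies staying within their outlines, the reference clearing beyond its edge, and uninoculated agar staying opaque. If too little free agar remains, I'll shorten the warm phase. If growth continues in the cold, I'll need another assay. Otherwise, I'll fix one schedule for all fourteen.

I won't equate a missing halo with absent protease, especially as a weak producer may clear milk but not casein. Cold development could also favor enzymes that diffuse easily or tolerate low temperatures. Before retiring any stock, I'll assay its supernatant at our working pH and temperature, remembering that koji performance may still differ.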